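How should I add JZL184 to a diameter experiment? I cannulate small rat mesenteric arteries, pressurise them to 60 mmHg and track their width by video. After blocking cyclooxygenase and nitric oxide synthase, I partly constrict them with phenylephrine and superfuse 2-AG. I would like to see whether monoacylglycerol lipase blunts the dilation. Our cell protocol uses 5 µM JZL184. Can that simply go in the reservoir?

I would put in 300 nM and allow 40 minutes before the first 2-AG addition. Higher concentrations may relax these arteries directly, and a camera cannot tell that widening from dilation to 2-AG. Pulling the diameter back with phenylephrine won't separate them either. JZL184 reacts covalently with the enzyme, so a small dose keeps adding to the block while you wait.

That limit comes from wire-mounted vessels and isn't firmly established, so test it under pressure. Superfuse constricted arteries with just inhibitor or vehicle for the time your whole curve needs. If JZL184 opens them further than vehicle does, cut the dose.

Then work up from 1 nM to 10 µM 2-AG, taking percentage dilation as 100 × (current diameter − constricted diameter)/(resting diameter − constricted diameter). Compare pEC50 if the curves flatten, and areas if they don't.

Cross-check with 30 nM MAFP, screened the same way, and make sure anandamide isn't boosted. If the 2-AG curve doesn't move, try more time or confirm enzyme inhibition before trying more JZL184.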